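Why would good collagen refuse to set? One answer is iodixanol, added generously to make cell-laden gels easier to image. It also prevents collagen molecules from gathering into fibrils, so the warmed mixture stays fluid. A bulk ingredient brings all of its chemistry with it, whichever property it was chosen for.

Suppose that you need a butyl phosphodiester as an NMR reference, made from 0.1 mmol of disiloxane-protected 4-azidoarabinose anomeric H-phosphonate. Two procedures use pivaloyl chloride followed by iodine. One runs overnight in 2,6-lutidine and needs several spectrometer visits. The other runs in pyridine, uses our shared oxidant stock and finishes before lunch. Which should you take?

The procedures differ in their most abundant component, where an unwanted reactivity has most opportunity to act. As iodixanol interferes with the gel that it should clarify, pyridine interferes with the coupling that it should assist. Its mechanism is different: it can replace the activated anomeric phosphorus group, sacrificing much of your sugar as an N-glycosyl pyridinium salt. Choose the hindered lutidine.

1. Dissolve the dried precursor in 1–2.4 mL of dry lutidine with five equivalents of butanol.
2. Add 4.5 equivalents of pivaloyl chloride dropwise.
3. Monitor by ³¹P NMR until complete, about 22 hours.
4. Oxidise for an hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water, avoiding any pyridine-based stock.
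5. Quench with buffered thiosulfate and purify, expecting about 40%.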